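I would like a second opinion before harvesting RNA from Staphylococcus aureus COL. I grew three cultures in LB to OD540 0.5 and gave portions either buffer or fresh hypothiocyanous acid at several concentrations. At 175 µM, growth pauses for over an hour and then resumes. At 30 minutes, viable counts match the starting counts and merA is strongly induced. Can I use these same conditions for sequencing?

Yes, you can. Finding a dose becomes troublesome when COL is grown in supplemented RPMI, where even 250 µM hypothiocyanous acid barely delays growth despite the medium's low thiol content. Your cultures are in LB, where the cells are more sensitive and a recoverable pause at this dose is expected, so that problem does not apply. Read your titration at face value. Treat at OD540 0.5 with 175 µM from a fresh stock, include volume-matched buffer controls, and harvest all three replicates at 30 minutes.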